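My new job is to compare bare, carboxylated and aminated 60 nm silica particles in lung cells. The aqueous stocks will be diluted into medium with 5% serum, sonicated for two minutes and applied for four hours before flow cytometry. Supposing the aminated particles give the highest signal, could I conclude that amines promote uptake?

Three different materials will get one preparation. Any fixed condition may sit closer to what one candidate needs, so the ranking partly measures that fit. I remember that clinical Candida yeasts can seem harmless in a medium chosen for their host cells, because they barely form invasive filaments there, while the reference strain performs well.

My fixed condition is sonication. If it clusters one type, faster settling could inflate its dose, and I'd credit the amines.

For silica that's only a suspicion. However, sonication that suits plain and carboxylated polystyrene can aggregate aminated beads in serum-containing medium, whereas vortexing initially leaves them mostly single despite almost no zeta potential. Before blaming serum or crediting chemistry, I'll size vortexed and sonicated aliquots immediately by light scattering, with a medium blank. Wherever only the sonicated aliquot broadens, I'll drop sonication.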